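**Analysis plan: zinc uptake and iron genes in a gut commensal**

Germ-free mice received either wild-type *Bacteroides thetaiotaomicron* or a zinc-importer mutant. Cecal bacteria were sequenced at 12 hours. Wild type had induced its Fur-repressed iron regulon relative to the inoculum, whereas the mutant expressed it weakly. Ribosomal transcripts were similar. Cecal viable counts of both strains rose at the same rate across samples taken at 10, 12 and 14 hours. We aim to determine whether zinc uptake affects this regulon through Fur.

Low expression of a host-induced regulon can arise because its regulator receives a different signal, or because a starved mutant has gone quiescent and induces nothing. The latter matters when activity at sampling is unknown, and it calls for inducing an unrelated reporter in the host, whatever the ribosomal transcripts show. Here the mutant was multiplying as fast as wild type across the sampling time. It was therefore making RNA and protein, and we will proceed directly to the regulatory analysis.

1. We will estimate differential expression with the mouse as the unit of replication, and confirm representative targets by RT-qPCR.
2. We will delete *fur* in both backgrounds and measure those targets in culture and in the cecum. Loss of the strain difference will support a role for Fur. A double mutant that is derepressed in culture but remains low in mice will point elsewhere.
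3. We will supplement zinc and, separately, complement the importer.

Rescue will implicate zinc shortage, although it will not establish that zinc acts directly on Fur.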